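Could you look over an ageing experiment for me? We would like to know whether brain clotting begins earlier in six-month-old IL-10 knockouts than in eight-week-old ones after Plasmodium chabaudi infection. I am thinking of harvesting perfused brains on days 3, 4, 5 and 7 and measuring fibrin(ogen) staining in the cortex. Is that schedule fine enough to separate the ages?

Your stain records what remains in a slice at one instant. That works by day 7, when many thrombi are stationary. On day 3, this model's coagula come and go with the flow, visible live while sections leave you guessing. Extra harvests could still date onset late.

Instead, preload the mice with fluorescent fibrinogen and make 15–45-minute two-photon movies through thinned skull under anaesthesia. Give each age its own uninfected controls, and compare when coagula first exceed those baselines. Since day 3 is already too late to catch the beginning, add sessions on days 1 and 2.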